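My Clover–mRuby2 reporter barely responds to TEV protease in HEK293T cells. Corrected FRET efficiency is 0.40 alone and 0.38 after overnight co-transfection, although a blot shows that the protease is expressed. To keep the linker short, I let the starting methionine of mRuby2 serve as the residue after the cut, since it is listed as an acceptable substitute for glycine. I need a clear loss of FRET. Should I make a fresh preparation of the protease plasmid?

Rebuild the junction first. Your uncut fraction is roughly 0.38/0.40, or 95%. In cells, a site touching a folded domain can be cut so slowly that methionine, although acceptable in vitro, nearly stops cleavage.

Restore glycine and insert a charged spacer about ten residues long before mRuby2. Glycine alone may leave over half uncut. Then titrate the protease, comparing constructs at equal, subsaturating doses. This fix has been tried in few contexts, so confirm that a modest dose removes nearly all FRET across cells and keeps the calibrated donor-to-acceptor ratio near one.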